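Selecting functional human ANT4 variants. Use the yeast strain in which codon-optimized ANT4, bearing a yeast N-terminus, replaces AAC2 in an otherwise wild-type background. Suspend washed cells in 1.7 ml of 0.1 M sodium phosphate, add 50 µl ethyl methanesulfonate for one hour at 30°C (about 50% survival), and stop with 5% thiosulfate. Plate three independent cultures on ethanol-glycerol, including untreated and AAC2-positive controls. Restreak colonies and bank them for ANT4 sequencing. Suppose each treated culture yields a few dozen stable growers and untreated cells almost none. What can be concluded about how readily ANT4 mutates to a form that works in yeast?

Almost nothing can yet be concluded about ANT4. The counts show that ethyl methanesulfonate induces heritable respiratory growth, but many of the growers, perhaps most, could carry an unchanged ANT4.

The whole genome was mutagenized, and this strain retains two other ADP/ATP carrier genes. AAC1 is weakly expressed and AAC3 is repressed in air, but either can support respiration if sufficiently expressed. Inactivating a repressor such as ROX1, for example, releases AAC3. Many different mutations can destroy a repressor, whereas probably only a few substitutions can improve ANT4, so this bypass could easily dominate. Such mutants would be mutagen-dependent, stable on restreaking and present in all three cultures, so the controls cannot distinguish them.

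Sequence the banked isolates, then move each ANT4 variant into an unmutagenized strain lacking all three native carriers to see whether it confers growth. Better still, repeat the selection in that background. Only confirmed variants, divided by the number of viable cells plated, give the frequency of functional ANT4 mutants under this treatment.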